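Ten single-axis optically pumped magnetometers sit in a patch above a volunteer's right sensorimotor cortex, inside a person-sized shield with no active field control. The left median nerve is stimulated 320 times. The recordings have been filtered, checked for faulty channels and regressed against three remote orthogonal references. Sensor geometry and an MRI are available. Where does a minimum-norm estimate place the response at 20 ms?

Inverting immediately could misplace the source, because interference can survive regression. Distant disturbances produce a nearly uniform field b, so measurements follow y = Ls + Nb + e, with lead field L, sources s, unit sensor orientations N (10 × 3) and sensor noise e.

Choosing M = I − N pinv(N) makes MN = 0, so My = MLs + Me. This is first-order homogeneous field correction. Invert using ML at rank seven.

Amplitudes may halve, yet noise can fall further. That is not guaranteed, so compare |peak mean − baseline mean| / baseline standard deviation with and without M. Keep the correction if this ratio improves and localisation stays near the central sulcus.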